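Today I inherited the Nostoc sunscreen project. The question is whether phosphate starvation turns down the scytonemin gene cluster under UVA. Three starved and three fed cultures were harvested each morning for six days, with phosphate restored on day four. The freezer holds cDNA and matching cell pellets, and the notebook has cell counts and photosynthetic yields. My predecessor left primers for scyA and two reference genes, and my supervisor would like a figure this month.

Those primers will only tell me about scyA. Even co-transcribed genes can rise, fall or hold steady under one stress, so a flat scyA could hide a real response.

I'll order primers for every cluster gene and run all six days. For each gene, I'll subtract mean reference Cq to get ΔCq, then plot fed minus starved ΔCq, with confidence intervals, beside scytonemin per cell. Gene-by-treatment interactions will test for disagreement. I'll write "the cluster is turned down" only if the genes fall together. Otherwise, I'll report each and note which follow the pigment.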